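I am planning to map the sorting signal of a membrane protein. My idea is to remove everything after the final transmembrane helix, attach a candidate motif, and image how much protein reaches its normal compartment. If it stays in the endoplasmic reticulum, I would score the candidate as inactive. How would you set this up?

Keep any native basic residue flanking that helix. In wild-type mouse rods, removing it leaves tailless rhodopsin stuck in the endoplasmic reticulum despite a functional motif, and restoring it partly rescues delivery. For your protein, treat its loss as a possible source of false negatives.

Make four versions, tagged at the opposite end: bare cut, motif only, a short native stub with the basic residue, and basic residue plus motif. Measure the fraction delivered against full-length, untargeted and reticulum-resident controls. Score your candidate by whether residue plus motif beats the stub.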